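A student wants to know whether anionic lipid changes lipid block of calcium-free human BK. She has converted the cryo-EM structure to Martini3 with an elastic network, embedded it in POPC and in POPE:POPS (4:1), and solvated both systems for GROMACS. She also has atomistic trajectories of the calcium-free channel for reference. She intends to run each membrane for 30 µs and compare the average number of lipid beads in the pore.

Question 1. Why might her comparison fail to describe the closed channel?

Answer. In atomistic simulations, calcium-free BK usually narrows, loses water and admits lipid tails. In Martini3 it can stay wet, possibly because the network prevents those rearrangements. A wet pore admits little lipid, in amounts that can depend on the membrane. Drying can raise occupancy sharply and erase that dependence. She therefore needs every membrane with both a wet and a dry pore.

Question 2. How should she build and run these systems?

Answer. For the dry copies, she removes cavity water and applies V = ½k(R − r)² to water alone for r < R, with zero potential elsewhere. Here r is the distance from the centre of a ring of pore-lining backbone beads. In GROMACS, this is a spherical flat-bottomed position restraint with a negative radius, with every water's reference coordinates set to that centre. Starting at R = 1.1 nm, she tunes R and k in short runs until only the cavity stays dry.

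The sphere does not follow the protein, so she restrains the backbone at about 1 kJ/mol/nm² in both conditions and checks alignment. Other settings stay identical. She adds pure POPE before attributing anything to charge, and samples tens of microseconds per condition, using independently built replicas for error bars.

Question 3. What should she measure and conclude?

Answer. She counts water, headgroup beads, tail beads and distinct lipids in a cylinder of 1 nm radius running 2 nm from the innermost filter residue toward the cytoplasm. Multiplying beads by about four gives water molecules or heavy atoms to compare with her atomistic runs. Block by tails involves roughly 20 heavy atoms or more, and a few headgroups in water do not establish it.

She reports the membrane difference for each condition, tentatively calling wet an intermediate and dry fully closed. Forced drying gives neither the frequency of dewetting nor the protein's rearrangements. The supporting evidence is thin, so she must check hydration with her own network.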